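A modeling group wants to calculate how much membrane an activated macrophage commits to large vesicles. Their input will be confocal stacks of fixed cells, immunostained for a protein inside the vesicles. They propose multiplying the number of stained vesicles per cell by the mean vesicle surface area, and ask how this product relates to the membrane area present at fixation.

Begin with N vesicles. A fraction r survives processing, and a fraction p of those stains, giving C = Nrp. For similarly sized vesicles, calculated area is therefore rp times the truth.

Detergent raises p but lowers r: detachment can occur at 0.01% SDS plus 0.004% Triton X-100, far below routine Triton levels. Hence use 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature, washing once, gently.

Even then, r is around one half, a loosely established figure. Measure it as the after-to-before ratio of transmitted-light counts. Since p may be below one, even C/r can underestimate N.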